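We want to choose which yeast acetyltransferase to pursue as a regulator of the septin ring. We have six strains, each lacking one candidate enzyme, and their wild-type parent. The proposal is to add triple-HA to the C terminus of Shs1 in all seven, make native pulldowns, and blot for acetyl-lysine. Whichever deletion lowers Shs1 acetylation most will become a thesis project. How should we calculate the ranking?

An acetyl-lysine band reports on the protein as it existed in the cell, including any effect of its tag. Write the signal as S = k × P × a × t, where k is the antibody response, P is the Shs1 recovered, a is its native acetylation level, and t is the fraction retained with the tag.

Dividing by P corrects for recovery but leaves t. C-terminal GFP makes t small for Shs1, and triple-HA apparently does too. Dividing by wild type cannot rescue this, because every lane may sit near background and t need not be equal across strains. The responsible enzyme could be missed.

The design must therefore remove t:

1. Keep Shs1 untagged and purify intact septins through Cdc11-GFP in every strain.
2. Resolve Shs1 from Cdc3 on a 7.5% gel, and confirm the band's identity.
3. Measure S by blot and P by parallel silver stain, within their linear ranges.
4. Rank deletions by R = (S/P in mutant)/(S/P in wild type), lowest first.

The size of t is unmeasured, and poor recovery may contribute with HA. Comparing S/P for tagged and untagged Shs1 lets you estimate it.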